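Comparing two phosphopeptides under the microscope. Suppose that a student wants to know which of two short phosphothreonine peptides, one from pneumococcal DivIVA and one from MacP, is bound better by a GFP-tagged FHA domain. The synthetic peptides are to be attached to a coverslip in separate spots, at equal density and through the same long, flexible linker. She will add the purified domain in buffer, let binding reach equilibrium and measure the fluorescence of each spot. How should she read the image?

Most people would call the brighter spot the better ligand, and here they would be right. Peptide preference becomes an unsafe guide when it is used to name a sensor's target in living cells. There, abundance and accessibility also govern recruitment, and in pneumococcus residues outside the motif contribute. On this coverslip, the peptides are equally plentiful and equally exposed, and the rest of each protein is absent. The student should subtract the background, compare the mean spot intensities and report the brighter peptide as the one the domain binds better.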